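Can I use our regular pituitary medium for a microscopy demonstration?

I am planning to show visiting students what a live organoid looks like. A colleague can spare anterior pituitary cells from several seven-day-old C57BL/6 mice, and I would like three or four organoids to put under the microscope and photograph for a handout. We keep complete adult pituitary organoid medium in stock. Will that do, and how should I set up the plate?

Yes, that will do. Cells from mice of this age form fewer primary organoids in complete adult medium than in a reduced medium built around RSPO1, EGF, SB202190 and cholera toxin. You would care about that if you were measuring their yield against adults, or struggling to grow enough for an assay. You want three or four to look at, though, and complete medium does give organoids from these cells. The routine procedure is all you need.

1. Thaw Matrigel on ice, chill your tips and warm the culture plate. Choose a plate that fits the microscope you will use with the students.

2. Collect the suspension promptly after dissociation and count the viable cells.

3. Pellet the cells and resuspend them in cold 70% Matrigel. A reasonable starting density is 10,000 cells for each 30 µl drop. If your lab normally uses another setup, you can keep it.

4. Place drops in several separate wells, so that one detached or contaminated drop will not spoil the session. Avoid bubbles, which get in the way of photographs.

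5. Let the gel set at 37 °C, then gently cover it with warm complete medium. Include 10 µM Y-27632 for seeding.

6. Replace the medium every two to three days, pipetting against the wall of the well. Allow up to about two weeks in your schedule and watch growth as you feed.

7. Pick out intact, well-separated organoids. Those around 100 µm across or larger are easy for beginners to find. Note their positions and take the handout pictures ahead of time, with a scale bar.

8. On the day, leave the plate in the incubator until the students arrive and return it between groups.

Accept your colleague's cells and plate them in the medium you have in stock.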